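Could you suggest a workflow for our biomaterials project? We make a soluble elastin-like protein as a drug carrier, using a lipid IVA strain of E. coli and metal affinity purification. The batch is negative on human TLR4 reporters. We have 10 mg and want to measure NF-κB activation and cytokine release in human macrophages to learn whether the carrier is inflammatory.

Macrophage readouts also register bacterial contaminants that bypass TLR4, so your carrier could look inflammatory when it is not. Polymyxin B resin can strongly reduce these even in TLR4-negative material.

Rotate a trial portion at 1 mg/ml with washed resin, 200 µl per milligram, for 8 hours at room temperature. These conditions are provisional, so check recovery. Then compare equal protein doses before and after treatment on THP-1 NF-κB reporters supplemented with CD14, TLR4 and MD2, looking for a fall to background. Ordinary reporters can detect synthetic TLR2 ligands well yet nearly miss these contaminants.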